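Alexa Fluor 488 loses brightness in the concentrated iohexol used to make thick tissue transparent. The more iohexol, the dimmer the dye, for reasons that remain unknown. I could easily take that for a poorly stained specimen.

I also read about iodixanol, added to collagen to match its refractive index to that of cells. Well below the amount needed optically, it stops the collagen assembling into fibrils, so the gel never sets. There I would have blamed the collagen.

These needn't share a mechanism. In both, though, something plentiful is added for a supporting job, and its side effect looks like a fault in the material under study.

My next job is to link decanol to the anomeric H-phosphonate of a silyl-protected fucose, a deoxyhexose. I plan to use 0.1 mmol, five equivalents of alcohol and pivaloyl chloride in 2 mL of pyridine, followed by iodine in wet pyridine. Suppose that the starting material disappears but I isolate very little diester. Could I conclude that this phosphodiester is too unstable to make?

I too would be judging a material in just one medium, whose minor reactions are magnified by sheer quantity. My counterpart to the imaging additives is pyridine, at roughly 250 equivalents. With silyl-protected azidoarabinose, it can displace the activated anomeric phosphorus group, giving an N-glycosyl pyridinium salt as a major by-product. For fucose that is only a suspicion, but I might abandon a stable compound that had little chance to form.

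Before concluding anything, I'll look for the pyridinium cation in the crude mixture by mass spectrometry, and run the reaction in hindered 2,6-lutidine. That means allowing about 22 hours, following coupling by ³¹P NMR, then oxidising with 1.5 equivalents of iodine in 50:1 lutidine/water for an hour at 0 °C. If displacement is responsible, more diester should survive. The arabinose gives about 40% this way, which is my rough benchmark.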